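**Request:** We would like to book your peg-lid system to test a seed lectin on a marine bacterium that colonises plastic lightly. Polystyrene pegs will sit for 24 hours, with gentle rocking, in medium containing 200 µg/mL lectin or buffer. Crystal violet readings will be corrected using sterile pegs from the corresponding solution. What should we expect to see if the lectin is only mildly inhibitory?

**Reply:** Your calculation lets an uncolonised surface stand in for the background on a colonised one. If colonisation reduces that background, too much is taken away, and the treatment gets credit for the loss.

In ordinary wells, protein in sterile medium can stain more than a culture with the same protein, probably because it coats the plastic. Pegs may behave similarly, though that needs checking. If so, mild inhibition, or none, could appear as complete clearance or negative biofilm.

We suggest viewing all four groups uncorrected, then referencing both sets of culture pegs to sterile buffer pegs. We'll report sterile lectin pegs separately as an interference control, since their signal may not be additive. Provided that buffer cultures stain clearly above the blank, mild inhibition should appear as a small drop. Residual protein staining could conceal it, so reserve some pegs for microscopy.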